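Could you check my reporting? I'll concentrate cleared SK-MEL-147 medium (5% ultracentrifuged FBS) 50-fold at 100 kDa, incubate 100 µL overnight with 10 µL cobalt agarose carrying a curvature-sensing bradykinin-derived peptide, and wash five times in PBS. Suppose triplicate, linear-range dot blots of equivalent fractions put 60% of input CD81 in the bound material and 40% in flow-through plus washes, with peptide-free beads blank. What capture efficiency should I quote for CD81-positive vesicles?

I'll start with the accounting. Bound and unbound fractions add up to the input, the blots are in their linear range, and peptide-free beads retain nothing detectable. That leaves little room for hidden losses, nonspecific trapping or a large difference in blot response between fractions.

Could the CD81 be something other than vesicles? It spans the membrane four times, so a substantial freely soluble pool is unlikely, particularly after clearing and concentration at 100 kDa. Ultracentrifuged serum does retain some bovine vesicles, but to distort the figure they would have to react with the antibody, supply a sizeable share of the signal and be captured differently. Even if they supplied a tenth of the signal and none bound, the value for the melanoma material would only move from 60% to about 67%. A blot of concentrated unconditioned medium would settle that if the antibody's species specificity is unknown.

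Then I ask what is being counted. A dot blot weights each vesicle by its CD81 content. A curvature-sensing peptide may favour smaller vesicles, which could carry a different number of copies, so the fraction of particles captured needn't be exactly the fraction of marker captured. Nothing here indicates a large bias, and stating the basis of the measurement deals with it.

I'd quote about 60%, with the spread of your triplicates: "Capture efficiency for CD81-positive vesicles was approximately 60%, measured as bead-bound CD81 relative to the concentrated input by dot blot; 40% was recovered in flow-through and washes, with no detectable binding to peptide-free beads." That figure describes the capture step at your stated loading, and excludes any losses during clearing and concentration.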